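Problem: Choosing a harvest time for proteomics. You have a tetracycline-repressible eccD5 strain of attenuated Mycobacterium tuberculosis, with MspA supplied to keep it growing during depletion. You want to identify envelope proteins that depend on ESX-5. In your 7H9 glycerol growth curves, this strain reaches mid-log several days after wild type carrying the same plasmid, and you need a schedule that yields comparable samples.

Growth curves of such a strain in 7H9 can reflect inhibition by the medium's copper and zinc, either of which suffices at about 4 µM. Staggering harvests could therefore leave you attributing metal stress to ESX-5 loss. Dropping copper alone leaves zinc acting, and wild type with MspA reveals neither problem.

Repeat the curves before scheduling anything:

1. Assemble the 7H9 base from ingredients, omitting copper, zinc and iron. Use 0.5% glycerol and 0.01% tyloxapol, without albumin or Tween. Expect slower growth. If biomass is inadequate, restore ferric ammonium citrate at 40 mg/L, which is tolerated.
2. Pre-deplete for three days with 100 ng/mL anhydrotetracycline, wash, inoculate at OD600 0.01 and replenish the drug weekly. Include unrepressed and empty-vector cultures with matched antibiotics.
3. Harvest at equal density once the repressed porin strain tracks unrepressed controls and the repressed vector strain stays inhibited. Verify EccD5 depletion, glycerol dependence and retention of the lipid PDIM.

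The evidence for this sensitivity is narrow, so check your strain by restoring each metal separately.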